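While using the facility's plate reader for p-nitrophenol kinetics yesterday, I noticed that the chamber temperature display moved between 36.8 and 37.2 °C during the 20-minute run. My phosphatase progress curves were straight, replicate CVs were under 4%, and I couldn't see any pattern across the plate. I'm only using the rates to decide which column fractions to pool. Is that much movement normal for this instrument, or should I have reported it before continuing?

That much movement is normal, and you were fine to continue without reporting it. A swing of 0.2 °C either side of 37 °C is typical of a plate reader's heater cycling around its set point. The liquid in your wells probably varied even less, because it responds more slowly than the chamber sensor.

Enzyme rates typically change by about 5 to 10% per degree, so even if the wells had followed the display exactly, the rates would have moved by only 1 to 2% either way. All your fractions also went through the same fluctuations together, so their ranking would be unaffected. Straight progress curves, CVs under 4% and no pattern across the plate are just what you want to see, and there is no need to repeat the run.

Go ahead and pool on yesterday's rates. If a fraction at the edge of the peak is borderline, let its purity on a gel or its activity per milligram decide, since that matters far more than a few percent in rate. Keeping a small aliquot of each fraction, and holding the shoulders separately until you have assayed the pool, lets you change your mind later.

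For future runs, I would tell the facility if the reader failed to reach its set point, wandered by a degree or more after warming up, or repeatedly gave different rates in the edge and centre wells for the same sample. Otherwise, keep running the assay as you are.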